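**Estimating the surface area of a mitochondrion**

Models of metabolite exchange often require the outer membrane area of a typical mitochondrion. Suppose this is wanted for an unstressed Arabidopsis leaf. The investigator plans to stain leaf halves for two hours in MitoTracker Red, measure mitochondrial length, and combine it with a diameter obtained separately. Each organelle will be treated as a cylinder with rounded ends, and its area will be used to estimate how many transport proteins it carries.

For a cylinder with hemispherical ends, area equals π × diameter × total length. With diameter fixed, any proportional error in length passes unchanged into the area and then into the protein estimate. The source of the lengths therefore matters more than refinements to the geometry.

The proposed preparation is a poor source. Cut Arabidopsis leaves soaked in this dye for two hours yield longer mitochondria than unstained leaves carrying a fluorescent reporter. Both derived quantities would be too high, however closely replicate preparations agreed.

Suitable lengths come from plants expressing a mitochondrial marker such as SHMT-roGFP2. Remove one leaf, mount it unstained and unsoaked, and finish imaging in under four minutes. Repeat over several plants, calculate the area of each organelle, and average the results. Whether the excess length arises from the dye or from prolonged immersion is unresolved, but this procedure involves neither.

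Staining remains useful for locating mitochondria, or for detecting strong high light elongation between identically treated groups. For a calculation that needs absolute length, use freshly mounted reporter leaves.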